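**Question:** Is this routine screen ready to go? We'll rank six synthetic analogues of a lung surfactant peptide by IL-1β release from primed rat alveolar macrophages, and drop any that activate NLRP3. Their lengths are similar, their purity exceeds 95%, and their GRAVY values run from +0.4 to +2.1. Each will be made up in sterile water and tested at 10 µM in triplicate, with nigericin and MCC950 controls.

**Best answer:** Your samples differ widely in how much they avoid water, yet all get the same aqueous treatment. Equal weighed doses can then mean unequal dissolved doses, with the balance present as debris that macrophages can take up and respond to.

Your ranking might therefore track solubility. An oily analogue could be rejected because its debris activates NLRP3, or pass because too little dissolved to reveal its toxicity. Nigericin would look fine either way.

Water-prepared synthetic candidalysin shows the risk. It can be largely a suspension of micron-sized particles, which masks activity and may account for its NLRP3-dependent IL-1β. For that peptide, start in neat DMSO and test around 1 µM and downward. Experience differs from lab to lab, and your analogues may differ too, so run a pilot first.

Dissolve each dry peptide in neat DMSO at 1 mM and cover 0.1–10 µM, with 1% DMSO throughout if the cells tolerate it. Add an LDH readout, because IL-1β can fall at high doses, probably through cytotoxicity. Inspect the dilutions at 200× next to vehicle and a soluble peptide. Water is acceptable for any analogue that demonstrably dissolves in it, but score NLRP3 dependence only where microparticles are absent.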